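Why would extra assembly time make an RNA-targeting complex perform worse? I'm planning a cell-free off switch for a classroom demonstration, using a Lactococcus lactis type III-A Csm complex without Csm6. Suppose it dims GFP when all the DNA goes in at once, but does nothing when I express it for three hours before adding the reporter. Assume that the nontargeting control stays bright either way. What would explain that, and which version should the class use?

Nobody knows the cause. Pre-expression can erase repression by Ligilactobacillus salivarius Csm without Csm6, though that doesn't establish the same behavior for yours. Csm might fall behind new transcripts as the extract ages, or the dimming might be an antisense effect or expression burden that fades. Confirm the pattern by running targeting and nontargeting guides both ways, in triplicate, from one lot of mix. Include Csm-free and catalytically dead controls before telling students that they are seeing cleavage. If the pattern holds, have the class add all the DNA at once.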